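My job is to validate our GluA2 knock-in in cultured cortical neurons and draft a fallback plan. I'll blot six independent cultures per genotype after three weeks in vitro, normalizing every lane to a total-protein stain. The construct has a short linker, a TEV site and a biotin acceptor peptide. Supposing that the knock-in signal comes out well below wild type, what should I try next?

Everyone would ask about uneven loading, but the stain already accounts for it. The untested assumption is that an engineered molecule is as visible to my assay as the natural one. Where that fails, a weak signal can come from a full complement of protein, and repeating the measurement merely repeats the error.

This tag is known to spread GluA2 into a smeared doublet and lower its apparent level while true abundance stays normal. The cause remains open. If I went straight to redesigning the allele, I could spend months replacing one that works.

So my next move would be to remove the tag and compare again. I'll reserve lysate from every culture, unheated and free of SDS and cysteine-alkylating inhibitors. Both genotypes will get matched TEV and mock incubations, with digestion pushed until the tag is undetectable on the receptor, and all four conditions will share a gel.

If the cleaved knock-in to wild-type ratio comes up to about one, the shortfall was in detection. If it stays low, a real reduction is likely. I'll confirm either outcome by staining permeabilized neurons with a native GluA2 antibody, and use the cleaved ratio as my abundance estimate.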